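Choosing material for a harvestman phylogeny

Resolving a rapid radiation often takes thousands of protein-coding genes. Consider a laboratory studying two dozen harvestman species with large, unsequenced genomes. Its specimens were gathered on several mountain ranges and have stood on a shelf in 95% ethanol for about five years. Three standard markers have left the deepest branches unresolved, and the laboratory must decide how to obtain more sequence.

The shelved animals should first be tested for RNA, because recollecting costs seasons and genomic reads are mostly noncoding. Strong ethanol probably protects RNA by dehydration, and assembly requires only overlapping pieces. Spiders stored this way can yield thousands of shared single-copy genes, although success in harvestmen needs confirming. Retain vouchers, then powder a few whole individuals, including the oldest, over liquid nitrogen. Extract with TRIzol and glycogen carrier, sequence amplified cDNA from the best extracts, and assemble it. Extend the work to the collection if BUSCO recovery approaches 90%.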